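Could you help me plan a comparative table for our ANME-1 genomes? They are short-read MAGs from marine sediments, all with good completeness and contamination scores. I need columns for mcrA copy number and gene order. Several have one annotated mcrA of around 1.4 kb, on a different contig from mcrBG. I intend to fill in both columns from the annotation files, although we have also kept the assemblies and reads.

A gene cut off by a contig end can be present in the DNA yet missing from the annotation. In ANME-1, this can hide the operon's 1.7 kb mcrA while a separate, truncated copy gets counted. Quality scores will not reveal the undercount. Treat each affected genome as follows.

1. Retrieve the unannotated sequence between mcrG and the contig end. Query it against complete ANME-1 McrA in every reading frame, switching to nucleotide alignment for very short stretches. This step recovers what your files omit.
2. Record the listed mcrA's distance from both contig ends, and whether XerC/XerD-type integrases flank it.
3. Place both sequences on a full-length reference to see whether they repeat or complement each other, allowing for assembler overlap.
4. Verify junctions with reads, and check that both contigs have similar depth and ANME-1 affiliation.

Enter "probably two, one truncated" for an integrase-flanked gene plus an operon remnant. Enter "possibly one split gene" when the short gene runs off its contig and complements the remnant. Enter "unresolved" when too little follows mcrG. Evidence for this arrangement is still sparse, so confirm important cases by PCR or long reads.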